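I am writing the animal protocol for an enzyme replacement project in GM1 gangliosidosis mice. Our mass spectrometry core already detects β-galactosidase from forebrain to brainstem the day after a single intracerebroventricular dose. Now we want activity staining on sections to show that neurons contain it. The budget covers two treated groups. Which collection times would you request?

Most people would copy the mass spectrometry schedule and stain the next day. However, bulk tissue measurements count enzyme outside neurons too. During the first day, staining lies mostly along vessels, so successful delivery can look like failure.

Request 48 hours for your main group, when hippocampal neurons should be detectable, and 72 to 96 hours for the second. The timing evidence is limited, and that later group is a precaution against slower arrival. Assess neurons and vessels separately. If only vessels are positive, extend the interval before concluding anything about uptake.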